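An experiment keeps running while we wait to measure it, and loss or turnover can erase an effect that was once large.

Microbiologists meet this when tracing the origin of the brown pigment pyomelanin. Its precursor is plentiful at the first tinge of colour, but nearly gone as the culture darkens, probably because it oxidises quickly. A late analysis can miss the very compound responsible.

Stem cell biologists meet it when screening mixed cultures for factors that drive differentiation. Potent factors work within a day, after which their cells divide less and die more. Several days on, neighbours have crowded them out. The mechanisms differ, but both late samples conceal a strong beginning.

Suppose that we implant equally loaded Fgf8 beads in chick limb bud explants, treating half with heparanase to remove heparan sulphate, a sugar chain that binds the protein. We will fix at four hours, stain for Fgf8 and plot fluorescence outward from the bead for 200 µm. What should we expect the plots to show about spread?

Protein around the bead could be as temporary as the precursor or the differentiating cells, and four hours could be our late harvest. A low curve might then persuade us that Fgf8 had hardly travelled.

The analogies cannot tell us whether that will happen, but embryonic mouse forebrain gives grounds for suspicion. There, the treated gradient stands above control at one hour and is almost undetectable at four. Meanwhile the bead's own signal roughly halves, possibly from quicker release or poorer stability. Beads that start equal need not stay equal, so we must check the source as well as the clock.

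For the limb bud, fix parallel groups at one, two and four hours, adjusting that window if necessary. Measure a thin band inside every bead's outer edge and subtract the blank-bead value. If depletion occurs, treated beads should fall behind controls. In that case, report it and compare tissues at earlier times when the sources still match.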